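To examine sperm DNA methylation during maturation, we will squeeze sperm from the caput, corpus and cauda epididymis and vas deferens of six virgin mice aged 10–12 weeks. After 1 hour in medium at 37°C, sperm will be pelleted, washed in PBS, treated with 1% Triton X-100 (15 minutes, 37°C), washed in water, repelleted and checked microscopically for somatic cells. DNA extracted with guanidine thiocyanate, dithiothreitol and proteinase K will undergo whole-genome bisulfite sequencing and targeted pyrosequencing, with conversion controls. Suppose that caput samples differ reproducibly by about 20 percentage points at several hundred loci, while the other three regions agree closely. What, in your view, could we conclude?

Remodelling during transit would be surprising, because epididymal sperm have tightly packed chromatin, do not replicate their DNA and have little capacity to change its methylation. Contamination needs excluding first. The caput yields relatively few sperm, and squeezing it releases epithelial material. Triton lyses somatic cells, but their chromatin and other extracellular DNA can stick to sperm and pellet with them. Microscopy for intact cells would miss this, and there is no DNase step.

The amount required is modest. Roughly one diploid genome per eight sperm would supply 20% of the DNA, shifting oppositely methylated loci by 20 points. This could recur in every mouse, and both sequencing methods would report it.

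The authors should test whether the shifts point towards somatic values, particularly at imprinting control regions, and repeat the preparation with DNase I before sperm lysis. Until the difference survives that treatment, we can conclude only that the caput preparations differ, with adherent somatic DNA a likelier cause than sperm maturation.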